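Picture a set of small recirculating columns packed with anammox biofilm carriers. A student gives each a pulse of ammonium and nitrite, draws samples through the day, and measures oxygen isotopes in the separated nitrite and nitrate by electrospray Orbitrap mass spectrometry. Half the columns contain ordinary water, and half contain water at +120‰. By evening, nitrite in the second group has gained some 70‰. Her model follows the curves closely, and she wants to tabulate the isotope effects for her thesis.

Before she does, ask whether she would get the same answers in different water. A real isotope effect must be the same. But her nitrite is exchanging oxygen fast, and the label amplifies whatever her model gets wrong about that. The fitted effects can soak up the error, leaving lovely curves. Fit both extremes together and you bury the bias in the answer, whichever instrument you use.

So first, she runs four waters in triplicate, say ordinary, +25, +55 and +120‰, sharing each batch of carriers across them. The middle levels tell a trend from scatter. She also measures exchange without cells.

Second, she writes the isotope mass balances. Exchange moves nitrite at k(δwater + εeq − δnitrite). She fixes εeq at the abiotic value, around 12‰ at 30°C, and k is her measured abiotic rate plus a fitted biological one. Fresh nitrate is approximately ⅔δnitrite + ⅓δwater − E. That E is ⅔εoxidation + ⅓εwater, the last term covering oxygen taken from water.

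Third, and this matters most, she fits each column by itself and plots every parameter against its water. Yes, E too. It is better constrained than its parts, yet it can drift by several per mil. She pools only if there is no trend.

Fourth, if something slopes, she imposes one k on all columns, refits, and repeats over a range. Curing one slope may leave another.

Fifth, she reports leftover drift as model uncertainty. For natural samples, she favours ordinary-water estimates and tests sensitivity over the whole spread. The heavy columns mainly constrain exchange, whose rate needs reassessing at field cell densities.

Finally, she compares posteriors with priors, allowing either sign. An unmoved posterior has taught her little, and a negative-only prior cannot demonstrate inverse fractionation.

The evidence here is thin. The cause of such drift is unconfirmed, and ordinary water may give biased values too. Her own plots will show whether her biofilm's estimates drift.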